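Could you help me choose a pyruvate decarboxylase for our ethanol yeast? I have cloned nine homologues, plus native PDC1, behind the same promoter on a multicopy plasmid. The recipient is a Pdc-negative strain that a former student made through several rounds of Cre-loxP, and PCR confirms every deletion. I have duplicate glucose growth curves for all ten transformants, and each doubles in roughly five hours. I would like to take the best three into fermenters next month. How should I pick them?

The usual approach is to rank each homologue against the PDC1 transformant, but that control shares every defect of the host. Repeated Cre-loxP can rearrange chromosomes despite correct deletion PCRs. If such damage limits growth, mediocre and excellent enzymes finish level, and your top three may be noise.

First, grow the wild-type parent beside the empty-vector host and the PDC1 transformant in your glucose medium. Fit the exponential slope of ln(OD) against time, and divide the PDC1 rate by the wild-type rate. Healthy yeast doubles in roughly an hour and a half to two hours, so your ratio may be only about a third. Plasmid burden can contribute, but that shortfall alongside ten similar rates makes the host suspect.

If editing is routine, start rebuilding now. Use Cas9 in your healthy production strain to delete PDC5 and PDC6, then PDC1 last, keeping THI3. Maintain it on ethanol and glycerol, and cure the guide plasmids.

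Repeat the controls and retest all nine homologues. If they still cluster, assay extracts. Measure ethanol and by-products before choosing.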